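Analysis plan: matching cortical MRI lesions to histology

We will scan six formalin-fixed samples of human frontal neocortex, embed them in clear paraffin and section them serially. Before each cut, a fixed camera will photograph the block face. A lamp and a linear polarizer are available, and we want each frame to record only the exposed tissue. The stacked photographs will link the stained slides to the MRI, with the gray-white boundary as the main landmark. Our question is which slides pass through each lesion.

Acquisition. The lamp will sit slightly off Brewster's angle. Exact alignment is the natural way to exclude buried tissue, but in this material it gives weak contrast and prominent vertical stripes, obscuring our landmark.

We will first place camera and lamp on opposite sides, each 57° from the surface normal, and turn the polarizer in front of the lens to pass the s-polarized reflection. Leaving camera and polarizer untouched, we will then raise the lamp a few degrees and aim it down at the block.

Acceptance. We will take the smallest offset that shows the boundary clearly. Larger offsets can remove the stripes but expose tissue beneath the face, so we will inspect an edge that slopes under the wax and lower the lamp if it shows through.

Processing. The offset reverses the brightness order of gray and white matter. Labels will therefore follow anatomy, and any lamp movement will trigger a threshold review. Some stripes will remain, which we will try to reduce with column normalization and with Fourier masking, each with median filtering. The cleaner stack, acquired under constant lighting, will go forward to MRI registration.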